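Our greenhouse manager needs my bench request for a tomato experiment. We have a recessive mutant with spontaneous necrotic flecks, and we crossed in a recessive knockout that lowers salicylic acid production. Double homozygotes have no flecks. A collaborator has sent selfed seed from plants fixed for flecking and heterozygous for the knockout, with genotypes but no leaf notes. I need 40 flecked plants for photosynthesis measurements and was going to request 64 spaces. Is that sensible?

Request room for about 212 seedlings unless you can first show that heterozygotes fleck. Your figure assumes that they do, but a normally recessive mutation can suppress lesions dominantly. In Arabidopsis atips1, one defective SID2 copy is enough. Your tomato may behave either way, and heterozygotes make up half the family.

Genotype a small early sowing and grow all three classes beside the flecked parent line, matching age, light and day length. Record the flecking frequencies a, b and c for zero, one and two knockout copies, then calculate p = a/4 + b/2 + c/4.

Choose N so that Np − 2√(Np(1−p)) is at least 40, for about 97.5% confidence. If heterozygotes fleck reliably, p is 0.75 and your 64 spaces suffice. If they stay green, p is 0.25, those spaces yield only about 16 usable plants, and you need the full 212. Divide by your germination rate to get the seed number.

In that second case, two thirds of the green plants will be heterozygous, so identify any double mutants with markers.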